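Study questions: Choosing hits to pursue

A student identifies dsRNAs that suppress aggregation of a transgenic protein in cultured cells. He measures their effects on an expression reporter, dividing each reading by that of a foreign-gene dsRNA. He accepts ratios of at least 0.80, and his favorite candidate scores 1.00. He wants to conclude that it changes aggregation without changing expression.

1. What does the score establish?

It shows only that the two dsRNAs give equal signals. The control might reduce expression through even one short match to a host gene, in which case the candidate reduces it too. Replication would preserve that error.

2. Suppose the control gives 0.85 of the neutral signal. What has he accepted?

Multiplying 1.00 by 0.85 shows that his favorite has lost 15%. His threshold permits a loss of 1 − 0.85 × 0.80, or 32%, which might suppress aggregation by itself.

3. What must he do before drawing his conclusion?

He must measure the control against untreated cells and an unrelated dsRNA, since evidence for such bias is too scant to assume it. He should induce them identically and estimate per-cell intensity ratios with confidence intervals from independent experiments. Close agreement requires no correction, while equally low controls favor a dose-matched baseline. If his alone is low, he should rescale provisionally as above, then retest against a validated control in the reporter and aggregation lines.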